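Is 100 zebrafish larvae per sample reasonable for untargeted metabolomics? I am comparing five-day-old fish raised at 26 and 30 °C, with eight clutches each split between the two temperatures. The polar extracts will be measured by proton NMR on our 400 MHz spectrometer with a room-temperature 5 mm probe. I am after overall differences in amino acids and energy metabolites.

Pool the larvae as planned, making one tube per clutch at each temperature. Combining animals is wasteful when a sensitive LC-Q-TOF can profile them singly, because it hides individual phenotypes and may add no coverage. Even there, reports are mixed and a local pilot is needed.

You are using conventional NMR, which is far less sensitive, and one larva would not give a useful profile. Run a trial extract to confirm that 100 gives clear peaks, then analyze the temperatures as eight pairs matched by clutch.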